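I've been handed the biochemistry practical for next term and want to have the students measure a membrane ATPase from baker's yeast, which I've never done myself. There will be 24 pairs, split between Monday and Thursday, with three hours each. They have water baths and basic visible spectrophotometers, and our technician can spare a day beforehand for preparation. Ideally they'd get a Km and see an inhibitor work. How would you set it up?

I'd measure the plasma membrane pump Pma1 by phosphate release, with vanadate as the inhibitor and membranes prepared beforehand.

1. Have the technician incubate about 50 g of washed fresh yeast in 2% glucose for ten minutes to activate the pump, then bead-beat it cold in buffer with protease inhibitors. Don't wash after the glucose, since starvation plus freezing can leave no measurable Pma1. Clear at 3,000 g, pellet at 20,000 g or more for 45 minutes, and resuspend in buffer with 20% glycerol. Freeze separate aliquots for each day, ideally at −80 °C, allowing for losing perhaps half the activity.

2. Use 0.5 ml reactions containing 50 mM MES-Tris at pH 6.0, 10 mM magnesium sulphate and about 20 µg protein. Include 5 mM azide, 50 mM nitrate and 0.2 mM molybdate to suppress other enzymes.

3. Give each pair six ATP concentrations from 0.25 to 6 mM, with and without 100 µM orthovanadate, plus matching enzyme-free blanks and standards of 0 to 250 nmol phosphate.

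4. Incubate for ten minutes at 30 °C, stop with acid molybdate containing SDS, add ascorbate, and read at 700 nm after a fixed interval, since ATP hydrolyses in acid.

5. Have students fit the vanadate-sensitive rates, expecting a Km around 1 mM.

Before term, try an aliquot stored as long as Thursday's will be, adjusting protein to consume under 10% of the ATP. Check that most of the vanadate-sensitive activity survives 40 µM oligomycin, as Pma1 does. If little survives, arrange fresh membranes for each class. Use disposable tubes to avoid detergent phosphate, and dispense azide premixed, keeping stocks away from acid.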